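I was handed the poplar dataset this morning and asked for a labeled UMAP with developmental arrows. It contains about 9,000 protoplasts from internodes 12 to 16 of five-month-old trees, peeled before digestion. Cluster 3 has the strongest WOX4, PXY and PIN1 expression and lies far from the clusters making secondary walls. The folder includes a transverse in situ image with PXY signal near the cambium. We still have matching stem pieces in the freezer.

I am tempted to start at cluster 3, but most initials probably went out with the bark. Poplar rays express those markers too, so I could draw their lineage backward. The image cannot exclude rays, which run through young xylem, and distance on the UMAP fits either identity. I need the endpoints before any arrows.

My main job is therefore to get laser-microdissected references from the frozen stems. I'll collect three replicates per type, each about 1.6 square millimeters of 16-micrometer cryosections. I'll cut fibers from transverse sections and visibly pitted vessels from tangential ones. Rays must come from the middle of tangential sections, because oblique ones at the edges overlap fibers. I should book about six times longer for them.

Next I'll correlate whole transcriptomes between clusters and references, and count jointly upregulated genes at adjusted P below 0.05 and at least twofold enrichment. I'll trust a label when those agree.

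Then I'll look for photosynthesis genes in rays, expansins in vessels, and strong wall and monolignol programs in fibers, allowing moderate monolignol expression in rays. If ANT and PEAR1 are nearly missing, I probably lack initials and phloem.

After that I can follow each endpoint's genes back through the remaining clusters. I'll look for distinct ray and fusiform origins, whose intermediates may overlap. Meristem sets should peak there, wall sets should increase toward vessels and fibers, and serial tangential sections should show the same order. HD-ZIP III can only lend support.

If I can't get references, I'll test cluster 3 for photosynthesis genes and see whether its signal follows rays tangentially. If both hold, it becomes putative ray parenchyma, with arrows pointing toward it. If the evidence is unclear, I'll leave it unnamed and omit arrows.

Nobody knows how often this reversal happens, and labs disagree, so I must check it here. My legend will call the trajectories hypotheses, since we have no lineage tracing.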